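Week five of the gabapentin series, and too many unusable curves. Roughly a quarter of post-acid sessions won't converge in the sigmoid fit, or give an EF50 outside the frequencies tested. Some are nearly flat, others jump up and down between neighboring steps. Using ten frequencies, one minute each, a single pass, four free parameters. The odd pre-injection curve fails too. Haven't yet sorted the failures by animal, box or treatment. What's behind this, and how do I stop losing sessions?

Most likely you're asking too much of the fit. Four parameters from ten single observations is fragile, and when acid flattens responding there is no EF50 to find. Those flat sessions may be your strongest effects, so dropping them biases the gabapentin comparison.

Make total stimulations per pass, as a percentage of that day's baseline, your main measure. It recovers every technically sound session, though you should report the change in analysis. For a secondary EF50, fix the bottom at zero and share the slope within each rat, or interpolate, and treat out-of-range values as censored.

Then sort the failures. Flat, low curves after acid plus vehicle suggest excessive suppression, so reduce the concentration in the next series. If you use both sexes, check whether those curves come mostly from females, which can need less acid in Fischer 344 rats, though this varies between labs. Withhold acid from any rat whose raw baseline hasn't recovered. Clustering at high gabapentin doses suggests sedation, which a drug-only test will show. Jagged curves across animals probably reflect bouts of stretching landing in single one-minute trials. Failures that follow one box, especially before injection, point to the cable, commutator or lever, so check the current on an oscilloscope while flexing the lead. Those following one rat suggest a loose headcap or poorly set current.

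From now on, run three baseline passes, discard the first, and average two or three after injection. Keep analyzing the first post-acid pass separately so that it remains comparable with weeks one to five.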